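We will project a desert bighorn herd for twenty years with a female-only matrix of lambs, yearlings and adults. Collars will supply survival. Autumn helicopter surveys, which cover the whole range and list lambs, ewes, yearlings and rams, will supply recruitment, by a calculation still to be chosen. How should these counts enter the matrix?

Reviewer's comment: Unrepresentative routes are no concern, since you fly the whole range. My concern is that your rate will be divided by a class that has lookalikes. When nonproducers slip into a count of producers, output per head falls, and applying that rate to true producers alone loses part of the output.

Observers probably record an unknown, varying share of yearlings of both sexes as ewes. Lambs per ewe, applied only to adults, would then understate growth, perhaps by a few percentage points a year.

A yearling column does not prevent this, because it holds only those that were recognised. Please calculate R = lambs / (ewes + all yearlings), which is unchanged by the confusion. Then model female lambs as 0.5 × R × (A + 2Y), where A and Y are adult and yearling females at the same census as the lambs. Although yearling females do not breed, count them twice, once for themselves and once for the equally numerous males that your matrix omits.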